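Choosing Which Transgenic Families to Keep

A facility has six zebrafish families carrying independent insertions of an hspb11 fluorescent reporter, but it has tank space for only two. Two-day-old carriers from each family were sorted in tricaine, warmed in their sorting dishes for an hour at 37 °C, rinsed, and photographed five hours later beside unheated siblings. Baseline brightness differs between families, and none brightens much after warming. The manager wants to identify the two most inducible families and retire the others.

These photographs cannot support the choice. Mild heat appears to switch on this reporter by making muscle hyperactive, and an anesthetized embryo cannot respond in that way. Rinsing afterward comes too late. An excellent insertion can therefore look as unresponsive as a useless one, and a ranking would mostly reflect noise. Keep all six families until they have been heated while free to move.

1. At 48 hours post-fertilization, divide each family's carriers into four sets of 20–30. If sorting requires anesthesia, wash it out and confirm that normal movement has returned first.
2. Place two sets in plain medium and two in about 640 μM tricaine.
3. Hold one set from each medium at 37 °C for an hour, leaving its partner at rearing temperature. Look for increased twitching in the warmed plain medium.
4. Rinse all sets and allow 4–5 hours at rearing temperature.
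5. Only now immobilize the embryos for photography. Measure the trunk with fixed orientation and exposure, including both muscle and notochord if convenient.
6. For each family and medium, calculate fold induction as mean heated fluorescence divided by mean unheated fluorescence.
7. Rank families by their ratios in plain medium, favoring those whose increase clearly exceeds the scatter among controls.

The tricaine ratios serve as a check and should lie near one. A family that responds in plain medium alone is behaving as expected. A family that stays flat despite vigorous twitching is a reasonable candidate for retirement.

The dependence of heat induction on activity rests on one line and one regimen, and other insertions may differ. Including the anesthetized sets tests this for each family before any stock is lost.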